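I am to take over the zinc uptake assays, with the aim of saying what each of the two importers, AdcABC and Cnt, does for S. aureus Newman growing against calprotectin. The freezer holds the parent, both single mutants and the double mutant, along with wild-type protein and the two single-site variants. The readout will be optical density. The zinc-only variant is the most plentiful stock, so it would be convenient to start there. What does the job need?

The claim will concern native calprotectin, and that settles my main reagent. I can't treat the zinc-only stock as a gentler equivalent. Newman's adcA mutant grows worse than its parent with that variant, yet has no detectable defect with wild-type protein, which has twice the nominal zinc capacity. Using the plentiful tube alone would have me reporting a defect that the native protein doesn't give.

Perhaps the metals left free hinder zinc uptake through Cnt, or perhaps withholding them induces Cnt more strongly and hides the defect. I can design the assay without choosing between those.

First, I'll mix 38% tryptic soy broth with 62% buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 3 mM CaCl2, 10 mM β-mercaptoethanol) and add 1 µM each of manganese and zinc. Protein at 480 µg/ml works in this medium, and those are the conditions where the discrepancy is known.

Second, I'll grow all four strains across a wild-type dose series that includes that concentration and zero. The double mutant matters because a healthy adcA single mutant doesn't exclude a backup role, and AdcA's role shows once Cnt is gone.

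Third, I'll divide every OD by the same strain's OD without protein, then divide each mutant's value by the parent's at that dose.

Fourth, before any variant replaces wild-type protein, I'll put parent and mutant side by side with each protein at one equal, partly inhibitory dose and calculate the same ratio. Different ratios mean that the choice of protein affects my conclusion. Checking only the Cnt mutant won't do, as it is impaired with all three proteins and can't vouch for adcA.

The variants can still help me ask which withheld metal matters, each written up as its own metal environment. I'll thaw the wild-type protein first.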